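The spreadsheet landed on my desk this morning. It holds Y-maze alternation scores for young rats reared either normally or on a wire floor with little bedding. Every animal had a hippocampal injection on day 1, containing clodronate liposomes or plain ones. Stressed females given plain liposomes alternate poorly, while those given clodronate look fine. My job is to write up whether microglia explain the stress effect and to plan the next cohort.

Microglia eat liposomes whether or not there is a drug inside, and in newborns that may change the cells. My impaired females therefore had stress plus a possible second insult, along with anesthesia and a needle. Clodronate removes the cells that answer all of these. The whole deficit could depend on our injection, and this spreadsheet would look the same.

For now I can write: "Stress impaired alternation in females given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the injection procedure." That second sentence is only a hypothesis. I would worry less if the deficit were established in uninjected females tested at this age.

To find out, I will add saline and uninjected animals to the next cohort, in both kinds of cage. Adding them only to normal cages would miss an effect that needs stress to appear. Within each sex I will calculate stressed minus normal for every treatment and put confidence intervals on the differences between those effects. Saline against uninjected tests the procedure, and plain liposomes against saline tests the vehicle.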